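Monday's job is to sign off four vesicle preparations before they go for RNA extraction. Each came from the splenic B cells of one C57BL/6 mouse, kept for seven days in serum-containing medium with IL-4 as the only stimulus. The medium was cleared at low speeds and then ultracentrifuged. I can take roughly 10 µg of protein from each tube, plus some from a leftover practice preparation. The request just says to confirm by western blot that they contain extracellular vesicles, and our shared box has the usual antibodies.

With only IL-4 in these cultures, my one lane should go to CD9. I could easily get blanks with CD81 or CD63 despite having vesicles. CD81 turns strong when LPS is used, and CD63 when LPS and IL-4 are combined, but these cells saw no LPS. That pattern has only thin, qualitative support, so I'll first try anti-mouse CD9 on the practice material.

I also need unused medium spun the same way, as serum may bring its own CD9. I'll run that, a cell lysate and 10 µg of each preparation in non-reducing SDS buffer, then stain with Ponceau. After a cut around 50 kDa, the low piece gets CD9 (22–27 kDa) and the high piece gets calnexin (about 90 kDa).

I'll sign off any tube with CD9 well above the medium lane and no calnexin, assuming the lysate gives its calnexin band. If CD9 fails to appear, I'll test a known positive before blaming the sample. Nobody should throw these out later for lacking CD81 or CD63.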